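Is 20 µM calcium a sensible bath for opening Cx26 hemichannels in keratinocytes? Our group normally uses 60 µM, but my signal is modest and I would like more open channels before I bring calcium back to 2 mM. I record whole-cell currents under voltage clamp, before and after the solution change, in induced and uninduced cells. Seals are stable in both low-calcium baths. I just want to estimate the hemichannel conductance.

Yes, go ahead with 20 µM. Starting that low can be a problem when the readout is integrated calcium fluorescence after add-back, because keratinocytes may lose the delayed wave that provides most of that signal. You are measuring current through the channels directly, so your result does not rely on the wave. Run the same voltage steps in 20 µM and 2 mM Ca2+, subtract the high-calcium currents, and take the slope of the difference against voltage near reversal. Check that uninduced cells show little of this conductance, and report the bath concentration.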